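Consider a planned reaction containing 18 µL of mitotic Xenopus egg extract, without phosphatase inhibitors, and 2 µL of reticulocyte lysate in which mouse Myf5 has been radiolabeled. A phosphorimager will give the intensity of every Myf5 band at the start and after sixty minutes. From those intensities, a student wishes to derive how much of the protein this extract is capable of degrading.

Input equals degraded protein plus survivors, so the degraded fraction is D = 1 − (final band sum)/(initial band sum). Survivors include a stable, hyperphosphorylated form. In this extract, untreated reticulocyte Myf5 reaches that form sooner than dephosphorylated Myf5 and leaves more survivors. Its D therefore understates the extract's ability.

Measure D for three desalted portions of one translation: untreated, incubated with alkaline phosphatase beads for 30 minutes at 37°C, and incubated identically with plain beads. Treated D minus plain-bead D gives the phosphatase effect. When that difference holds on repetition, report it with both treated and untreated values.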